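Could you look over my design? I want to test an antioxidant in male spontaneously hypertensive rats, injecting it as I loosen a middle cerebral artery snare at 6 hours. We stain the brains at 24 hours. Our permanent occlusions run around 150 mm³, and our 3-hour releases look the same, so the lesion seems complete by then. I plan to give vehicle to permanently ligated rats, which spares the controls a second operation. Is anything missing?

You need a vehicle group whose snares also come off at 6 hours. Your 3-hour result shows that reflow has stopped helping, but it cannot reveal harm that begins later. In this model, plan for 6-hour release to give about 1.5 times the permanent volume, or roughly 225 mm³ for you. An antioxidant that removed a third of that would land at 150 mm³ and look useless in your design.

Randomize rats to permanent ligation, late release with vehicle, and late release with drug. Judge efficacy between the two released groups, and use the permanent group to see what reopening adds. Match anesthesia and feeding, check glucose before release, and watch each artery refill.

Collect all brains 24 hours after ligation. For each slice, subtract surviving ipsilateral area from contralateral area, multiply by thickness, and sum the results. Report swelling separately, and do not expect this correction to erase the excess.

The estimate rests on thin evidence, and findings elsewhere are mixed, so pilot the two control groups first.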